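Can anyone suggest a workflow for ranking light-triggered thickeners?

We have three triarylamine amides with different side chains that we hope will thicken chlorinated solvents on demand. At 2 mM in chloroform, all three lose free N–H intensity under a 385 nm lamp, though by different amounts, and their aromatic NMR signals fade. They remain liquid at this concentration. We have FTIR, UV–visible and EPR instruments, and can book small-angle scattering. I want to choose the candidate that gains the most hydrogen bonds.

N–H loss cannot rank these, because after photo-oxidation it only limits how much bonding there could be. A few percent of radical cations can affect several times as many molecules, apparently by mixed-valence association, and may raise apparent bonding by tens of points. Your winner might simply oxidise most readily. Treat each candidate as follows.

1. Take a spectrum immediately before illumination. Keep an unlit portion with identical age and thermal history, since millimolar solutions can assemble spontaneously.

2. Work out α = 1 − A/(cℓε) for every spectrum. A is the integrated free N–H absorbance near 3433 cm⁻¹, c is total molecular concentration, ℓ is path length, and ε is the integrated molar absorptivity of fully dissociated neutral compound.

3. Collect spectra throughout illumination. Normal stacks appear near 3290 and 1655 cm⁻¹, whereas oxidised species give a very broad 3200 cm⁻¹ band and a sharp 1566 cm⁻¹ band. Both consume the free bands at 3433 and 1683 cm⁻¹. Never integrate the 3200 cm⁻¹ feature as bonded N–H.

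4. Overlay normalised curves for 1566 cm⁻¹, 820 nm and radical content from EPR calibrated with TEMPO. If N–H loss tracks them, oxidation may be responsible. Do not subtract the radical percentage, which ignores the affected neutral molecules.

5. Write, "Bonding was about X% initially and no more than Y% after exposure, a gain of no more than Y − X points, with R% radicals." The true gain could be zero.

6. Credit a candidate with light-driven assembly only when its stack bands outgrow the unlit portion and scattering agrees. Measure quickly, as radicals decay. Fading NMR signals can reflect exchange with radicals alone.

The distinction matters less in largely assembled gels. The supporting evidence covers few compounds, and scattering can miss small aggregates, so some real gain remains possible. Use your time series to check band positions and the size of the effect for each candidate.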